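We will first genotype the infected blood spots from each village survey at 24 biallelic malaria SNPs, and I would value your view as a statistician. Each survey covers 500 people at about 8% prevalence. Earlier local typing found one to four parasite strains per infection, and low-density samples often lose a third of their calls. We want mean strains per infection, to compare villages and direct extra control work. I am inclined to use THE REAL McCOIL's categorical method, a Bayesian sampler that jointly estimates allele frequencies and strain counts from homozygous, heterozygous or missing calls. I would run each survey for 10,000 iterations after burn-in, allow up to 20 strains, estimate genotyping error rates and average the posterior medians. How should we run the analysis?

At 8% prevalence, each survey gives you about 40 infections, some with only 16 usable calls. Missing calls mainly cost precision, since the model accommodates them. Chain length is also a secondary concern, because more iterations cannot supply information the data lack.

Consider how much information there is. At a SNP with equally common alleles, the chance of a heterozygous call is 50% with two strains, 75% with three, 88% with four and 94% with five. Beyond that, counts are barely distinguishable. A four-strain infection would be heterozygous at all 16 such loci about 12% of the time. Its likelihood would then be almost flat from seven to 20 strains, giving a posterior median near 13 under a uniform prior. That one person would add over 0.2 to the village mean. Less balanced SNPs make this rarer, but still leave long upper tails.

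Joint estimation adds another weakness. Two strains with a minor allele frequency of 30% give 42% heterozygous calls, but so do ten strains at about 5%. Minor-allele homozygotes and single-strain infections separate those explanations, and 40 samples may provide only a weak anchor while you also estimate 24 frequencies and the error rates. Strain counts can then drift upwards, differently in each village. With a between-person standard deviation near one, ordinary sampling already gives an interval of about plus or minus 0.3, so extra distortion could readily reorder your priorities.

I would keep the categorical method, but fit all the villages together, sharing allele frequencies and error rates, which is reasonable if they share a parasite population. Lower the ceiling to six, in keeping with your earlier typing. Then calculate each village's mean at every posterior draw and report intervals that also reflect sampling of people. I am confident this is more stable, though less sure how badly separate fits would inflate the counts. Before directing control work, rerun with a ceiling of eight and act only on clear differences that persist.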